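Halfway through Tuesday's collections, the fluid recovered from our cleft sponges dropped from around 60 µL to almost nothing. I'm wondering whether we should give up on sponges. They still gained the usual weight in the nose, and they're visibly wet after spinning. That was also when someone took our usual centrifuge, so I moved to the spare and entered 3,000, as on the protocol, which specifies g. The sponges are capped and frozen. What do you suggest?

Keep the sponges. Most likely the spare centrifuge was set to rpm, so they got 3,000 rpm instead of 3,000 g. In a typical microcentrifuge that is only about 700 to 800 g. The normal weight gain and wet sponges say that collection worked and the fluid is still in there.

1. Check the spare's display for rpm versus rcf or g. If it only takes rpm, convert using the rotor radius. You need about 5,800 rpm at 8 cm, or 4,200 rpm at 15 cm.

2. Thaw one affected sponge on ice, still capped, and spin it at a true 3,000 g at 4 °C for the protocol time, ideally in your usual machine. If you get something near 60 µL, do the rest the same way. Combine each with any fluid from its own first spin.

3. If the spare really was in g, check the run time and the tube assembly. The sponge must sit in a basket or pierced inner tube, clear of the collected liquid, or it will soak it up again as the rotor stops. A blank sponge loaded with 100 µL of saline and spun in each machine will check this without risking a sample.

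4. If the test sponge still holds on to its fluid, try 10 minutes at around 10,000 g, provided the tubes and inserts are rated for it. Failing that, add 100 to 200 µL of assay-compatible buffer, leave it on ice for 15 to 30 minutes and spin again. Use the recorded weight gain to calculate the dilution, taking 1 mg as about 1 µL.

The rescued samples should be usable for most soluble protein measurements. Flag them as frozen on the sponge and compare them with Tuesday's earlier samples, since freezing before spinning can lyse trapped cells and raise intracellular and total protein. Then tape the correct setting to the spare's lid.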